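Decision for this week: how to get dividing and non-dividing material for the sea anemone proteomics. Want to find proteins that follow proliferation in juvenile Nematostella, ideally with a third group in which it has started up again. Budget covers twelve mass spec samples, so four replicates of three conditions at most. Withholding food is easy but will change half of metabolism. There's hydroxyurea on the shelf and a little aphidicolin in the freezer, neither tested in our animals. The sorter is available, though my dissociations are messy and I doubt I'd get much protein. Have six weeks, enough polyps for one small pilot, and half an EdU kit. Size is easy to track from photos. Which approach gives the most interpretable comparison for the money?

I'll use feeding, with four replicates each of fed, starved and refed polyps. It gives a strong, reversible change in proliferation in Nematostella, with plenty of protein. Hydroxyurea looks cleaner, but cells stalled in S phase keep much of their replication machinery and add a damage response, so the proteins I want might barely fall. Aphidicolin shares that problem, and sorting won't yield enough.

The price is that my hits will be candidates, with metabolism still mixed in. I can limit that by harvesting refed animals once division has restarted but before much growth.

- In weeks one and two, I'll pilot seven and ten days of starvation, then 24 and 48 hours after refeeding, against fed controls. About six polyps per point and a one-hour EdU pulse at roughly 100 µM should do, with small click volumes to save half the remaining kit. I'll count labelled nuclei as a fraction of the total, since size can't show division, and take the shortest fast giving about a fivefold drop and a clear rebound. A test extraction will show how many polyps give 20 to 50 µg of protein.
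- In weeks three and four, I'll run twelve separate dishes of size-matched animals, staggered to finish on the same day. A few from each go into EdU, and the rest get rinsed and snap frozen.
- Weeks five and six are for mass spec, ideally label-free DIA in randomised order, with some slack.

Food in the gut is the main trap. I'll harvest fed and refed animals at the same interval after their last meal, at least 24 hours, and include Artemia in the search database.

My shortlist will be proteins that fall, rebound and track PCNA and the MCMs, prioritising those enriched in cycling cells in published single-cell data. If starvation leaves too much EdU labelling, I'll extend it to two or three weeks. Hydroxyurea can wait for follow-up on the best hits.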